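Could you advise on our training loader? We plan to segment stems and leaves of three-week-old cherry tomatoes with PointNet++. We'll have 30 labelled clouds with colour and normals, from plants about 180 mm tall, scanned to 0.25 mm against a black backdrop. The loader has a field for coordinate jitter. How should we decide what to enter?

Take care whenever a setting meant to fight overfitting looks like a physical quantity. People enter the realistic value, yet a model with few examples can probably still memorise them through such mild noise. A quarter of a millimetre hardly alters your 30 plants, so you could end up accepting needlessly poor stem labels.

Search far beyond realism. Though the evidence is limited, jitter of 4-11% of height, about 7-20 mm for you, can raise stem F1 by some 15 points while visibly destroying the organs. The network probably turns to colour and normals instead.

Compute normals first and scale plants to unit height. Then try Gaussian σ of 0, 0.02, 0.04, 0.08 and 0.12, redrawn at every load and applied only to training coordinates. Switch off the loader's clipping. Average validation stem F1 across seeds, extend the range if it keeps improving, and enter a value from the plateau.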